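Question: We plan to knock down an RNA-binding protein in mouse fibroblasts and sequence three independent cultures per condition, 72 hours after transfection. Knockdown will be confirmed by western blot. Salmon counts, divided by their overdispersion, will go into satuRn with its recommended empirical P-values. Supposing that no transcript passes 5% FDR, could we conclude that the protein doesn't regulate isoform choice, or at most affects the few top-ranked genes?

Best answer: Both conclusions depend on how a test performs with a small sample and an input prepared for other methods. When a test has little power, it returns nothing whether or not there is an effect. When its input doesn't suit its model, even the order of its results may mislead.

With three replicates, satuRn can come back empty despite plenty of real switches, so you might dismiss a true splicing regulator. The top-ranked genes are a poor fallback, because division can bring more false ones into those positions. The likely explanation, which remains untested, is that satuRn models transcripts as portions of a gene total, and unequal divisors change both portion and total.

You could therefore draw neither conclusion. Give satuRn raw estimated counts if you run it, but don't expect that to cure its low power at three to five replicates. Division belongs with edgeR, limma and DEXSeq, and won't rescue DRIMSeq. Take your divided counts through filterByExpr, normLibSizes, glmQLFit and diffSplice, using edgeR 4.6 and limma 3.64 or later. This route is much more sensitive and should keep false discoveries near the stated rate.

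Published experience is mixed, so check it on your data. Before interpreting any negative result, introduce twofold isoform changes into simulated samples resembling yours, and see how many the analysis finds.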